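Triclosan agar is meant to count Pseudomonas aeruginosa while suppressing other bacteria. However, cells first handled in phosphate-buffered saline can form far fewer colonies on rich agar containing triclosan, for unknown reasons, while growing normally on plain plates. More generally, an identical final test cannot cancel what living material experienced on the way there.

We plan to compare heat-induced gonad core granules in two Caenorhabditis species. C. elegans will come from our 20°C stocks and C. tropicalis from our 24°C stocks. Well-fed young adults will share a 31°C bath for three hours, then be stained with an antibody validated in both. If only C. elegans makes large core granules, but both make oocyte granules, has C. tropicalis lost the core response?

The shared bath follows unshared upbringings, whose effects may persist.

- Rearing temperature matches the handling liquid.
- Core scoring matches the selective count.
- Oocyte scoring matches the plain plate, which can look normal throughout.

An effect of husbandry could thus be mistaken for evolution. Unlike a saline wash, though, rearing spans development, so changing the last handling step may not help.

C. elegans itself makes hardly any large core granules when raised at 24°C, although its oocytes respond, and must be raised at 20°C for this assay. Whether its relative behaves likewise needs checking. Rear each species at both temperatures from hatching and heat them together. Claim a species difference only if it persists between animals raised at 20°C.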